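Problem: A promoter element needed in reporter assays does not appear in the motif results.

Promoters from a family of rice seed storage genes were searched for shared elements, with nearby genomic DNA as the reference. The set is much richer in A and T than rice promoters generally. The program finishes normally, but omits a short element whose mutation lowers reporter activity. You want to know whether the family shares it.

Likely cause: If the element is AT-rich, a reference with the same bias predicts many chance copies. A modest real excess then scores too poorly to emerge from an open-ended search.

Remedy: Change the background first, and leave the control for composition until candidates are in hand.

1. Exclude recent gene copies. Prepare 200-base upstream windows for the first pass and 500-base windows for the second.
2. Make one background from all rice promoters and one from a few kilobases around the family's start sites. Run the same search under each, supplement it with Weeder, and take the union of the results. Do not require agreement between runs, since that would discard the very motifs you are trying to recover.
3. Repeat with the top motif masked and an equal length masked in controls. Expect fewer lookalikes, though not necessarily new motifs.
4. Scan with every candidate and with known plant matrices. Accept a lower threshold only when it strengthens the proximal peak and adds few distant matches.

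Verification: Apply all three checks, with correction for the number of motifs.

1. Generate 10,000 shuffles that retain dinucleotide counts. Enrichment equals the actual site count divided by the shuffle average, and p equals the fraction of shuffles scoring at least that count.
2. Count k sites near the start and m in an adjoining upstream window of the same length. Use a one-sided binomial test with k + m trials and probability 0.5.
3. Compare conservation across grasses at site bases and other promoter bases with a one-sided rank-sum test.

Give priority to motifs passing every check. View site positions before discarding any, since a GC gradient or narrow peak can upset the window test.

Limits: The evidence comes from a single mammalian gene family. Use established seed promoter elements as positive controls, and expect less benefit if your two backgrounds have similar composition.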